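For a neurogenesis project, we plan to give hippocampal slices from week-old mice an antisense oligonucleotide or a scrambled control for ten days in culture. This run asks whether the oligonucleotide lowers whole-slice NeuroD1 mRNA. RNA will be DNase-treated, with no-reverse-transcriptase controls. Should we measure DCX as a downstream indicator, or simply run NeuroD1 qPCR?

Best answer: Genomic DNA is the usual concern, and your DNase step and controls cover it.

This resembles a case of trusting an in vivo marker in culture, where expression can come loose from the process it represents. Bulk NeuroD1 can indeed stay near baseline for two weeks in these slices while granule cell production falls about 90%, possibly because maturing cells keep it on. DCX and Hes5 follow that decline in untreated slices.

But this only misleads someone who translates the transcript into new neurons. Your question concerns the transcript itself, whichever cells make it, and DCX cannot answer that. Run NeuroD1 qPCR on both groups at day 10, pool four to six slices per sample, normalise to your reference gene, and report the level relative to the scrambled control.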